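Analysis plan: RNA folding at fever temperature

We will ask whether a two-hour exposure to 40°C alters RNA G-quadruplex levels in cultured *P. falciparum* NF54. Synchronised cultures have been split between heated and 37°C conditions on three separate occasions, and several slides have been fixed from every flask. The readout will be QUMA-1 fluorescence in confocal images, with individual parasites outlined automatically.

Our primary outcome will be fluorescence that withstands DNase but is removed by RNase. Total intensity would exaggerate the RNA signal because QUMA-1, though RNA-selective in human cells, appears to stain nuclear DNA substantially in this parasite. The size of that contribution is poorly established, so we will assess it at both temperatures.

Permeabilised slides from each flask will receive buffer, DNase (about 0.12 U/µl), RNases A and T1, or both digestions for one hour at 37°C, followed by 1 µM QUMA-1 and DAPI. An additional slide will remain unstained. DAPI will identify nuclei and verify DNA removal.

We will compare equivalent stages, since heat may alter development and hence DNA content, and separate nuclear from cytoplasmic measurements where possible. Each enzyme's approximate sensitive fraction will be (buffer-only − digested)/(buffer-only − unstained). Signal surviving double digestion will be flagged as nonspecific or incompletely digested.

Changes in the primary outcome will be attributed to candidate RNA quadruplexes in fixed cells. If the digestions fail, we will draw no conclusion about their abundance.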